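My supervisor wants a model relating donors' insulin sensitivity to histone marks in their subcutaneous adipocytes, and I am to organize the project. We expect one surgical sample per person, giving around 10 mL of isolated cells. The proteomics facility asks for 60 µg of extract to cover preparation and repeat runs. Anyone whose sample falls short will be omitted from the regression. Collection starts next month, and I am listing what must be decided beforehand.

Extraction yield will decide who gets into this model, so it comes first. My habit would be to purify nuclei, but from adipocytes that could leave me with only a third to a half of the obtainable protein, varying by sample. Many donors could miss the cutoff. Acidifying intact cells should provide around 100 µg, roughly two-thirds of it histone, since there is so little cytoplasm around the droplet.

I will therefore add 0.33 M sulfuric acid to drained cells, provisionally volume for volume, and Dounce five times at once. The oil comes off after 10 minutes at 250 × g. Everything underneath, including the pellet, gets resuspended and rotated for 2 hours at 4°C. An hour at 100,000 × g in the cold clears it for precipitation with 25% trichloroacetic acid.

Those yields have not been widely confirmed. Before enrollment, I will use practice tissue to compare H3 and H2B in extract and whole cells, with each lane representing the same number of cells. Then I will fix one procedure for everybody.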